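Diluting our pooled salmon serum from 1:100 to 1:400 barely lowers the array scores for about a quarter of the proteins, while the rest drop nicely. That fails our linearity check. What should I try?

Try a longer dilution series, because those proteins are probably saturated. Run the pool in twofold steps from 1:100 to 1:12,800, with a no-serum well and the detection reagents held constant.

First look at their raw intensities. If they are near the scanner's ceiling, usually 65,535, rescan at lower gain. If they are bright but below it, the spots themselves may be saturated, and should start falling with further dilution. Judge linearity on background-subtracted signal, since normalisation can hide a real drop. Any that are flat and dim are simply at background and should be left out of the check.

If the spots stay bright without serum, your anti-salmon IgM or another detection reagent is binding directly, or the spots autofluoresce. An unprobed slide separates these, and reagent binding calls for titrating or changing that reagent. If they need serum but your negative control spots light up too, suspect sticky IgM. Try another blocker and longer washes with 0.05% Tween 20, and preabsorb with E. coli lysate if that was your expression system.

Then choose a dilution where a twofold step roughly halves the signal. If none suits every protein, use two, perhaps 1:200 and 1:3,200, and score each protein within its linear range. Check a few individual fish too, as one strong responder can dominate a pool.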